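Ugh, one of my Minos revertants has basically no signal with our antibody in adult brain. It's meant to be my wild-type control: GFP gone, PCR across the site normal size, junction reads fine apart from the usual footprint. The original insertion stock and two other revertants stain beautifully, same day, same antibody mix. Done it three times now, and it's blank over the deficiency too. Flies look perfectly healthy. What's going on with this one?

My best bet is a second lesion in your gene, away from the site you checked. A Minos line can lack protein despite a clean junction and intact exons. Blank staining over the deficiency fits that, and your controls make a staining fault unlikely. The candidates are:

1. Minos hopped locally, then lost or silenced GFP, or hopped out again leaving a footprint or deletion. Even a tiny intronic change kilobases away might disable a regulatory element.
2. An unrelated mutation was already present in the starting stock, or arose during the crosses.
3. The footprint itself is damaging. This moves to the top if the site is in coding sequence or a splice signal, since a few added bases can shift the frame. Compare it with the two good revertants.

Check those traces first, then run PCR for Minos sequences and RT-PCR across the transcript. Sequence the whole locus, including introns, alongside the insertion stock and a good revertant to exclude strain polymorphisms. If you find only a small noncoding change, conservation across Drosophila species makes it a better suspect without proving it causal. If nothing convincing turns up, use whole-genome sequencing to look for rearrangements. A western, ideally with an antibody to another region, will help separate protein loss from epitope loss.

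Use the other two revertants as controls, but keep this stock even if its sequence looks harmless. Healthy flies can be nulls, and you may have made a useful allele with well-matched controls. Blank staining could also mean a strong hypomorph, so confirm any phenotype over the deficiency, by cDNA rescue and with an independent allele.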